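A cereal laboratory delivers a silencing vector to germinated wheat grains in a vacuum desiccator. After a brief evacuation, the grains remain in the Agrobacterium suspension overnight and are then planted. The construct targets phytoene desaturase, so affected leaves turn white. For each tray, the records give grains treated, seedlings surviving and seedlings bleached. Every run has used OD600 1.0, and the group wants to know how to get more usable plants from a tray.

A grain becomes useful only if it both grows well and is silenced. For N grains at bacterial density d, the expected count is therefore U = N × s(d) × p(d), where s is the fraction surviving in usable condition and p is the fraction of those silenced.

Choosing a dense suspension assumes that p keeps rising while s holds steady. Too few bacteria do limit delivery, but over many hours of contact, excess bacteria can reduce silencing too, possibly through stress or defences. Thus U/N often peaks well below the 1.0 customary for leaves, and overshooting can cost most of the yield.

The equation cannot locate that peak, so it must be measured. About 0.3 is a reasonable starting point for vacuum-treated cereal grains. Bracket it with replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, holding vacuum and contact time constant. Since dilution conserves cells, stock volume = final volume × d / stock OD600.

Heavy inoculation can itself mimic bleaching, so each density needs an empty-vector control. Select the highest U/N before trying harsher delivery. Finally, measure knockdown by RT-qPCR, because counting white plants does not reveal its strength.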